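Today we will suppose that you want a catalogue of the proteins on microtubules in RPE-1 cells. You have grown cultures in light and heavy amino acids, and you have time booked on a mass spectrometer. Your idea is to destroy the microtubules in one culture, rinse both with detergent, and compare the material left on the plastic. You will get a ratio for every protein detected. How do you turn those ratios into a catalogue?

What stays on the plastic includes nuclei and other insoluble structures, and these respond to the drug too. Each protein's change is its gain on those structures minus its loss from microtubules. Thus nocodazole strips tubulin from the residue, yet dynein, dynactin, BICD2 and LIS1 go up, apparently by gathering at the nuclear envelope. Assume a constant background, and you would conclude that a microtubule motor does not bind microtubules. Dynein can be neither your loading control nor your positive control for loss.

Begin by titrating nocodazole against tubulin staining, starting at 6 µM for an hour. A few stable microtubules will persist. Also prepare vehicle cultures and cultures given 6 µM taxol for 30 minutes.

Extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, with 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Dissolve the remainder in 8 M urea, and verify that nocodazole lowered tubulin and either EML4 or MAP4.

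Next, mix the labelled residues equally and compute normalised log2(drug/vehicle) ratios across replicates. Sort from the most depleted protein downward, slide a window of ten along the ranking, and test each window for enrichment of microtubule annotations. Draw your cut-off where enrichment vanishes for ten windows running.

Now read both ends. Depletion suggests microtubule association. Modest enrichment with taxol adds support, but never demand it, since taxol displaces MAP4 and EB3. An increase with nocodazole suggests relocation, particularly when partners rise together. Neither a flat nor a raised ratio rules out binding, and weak binders may simply wash off.

Finally, image candidates with and without drug, before and after extraction, starting at the nuclear rim for those that rose. The fractionation evidence rests on one human line. Envelope recruitment of dynein and LIS1 has independent support, but the other partners' movement is partly inferred, so look in your own cells.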